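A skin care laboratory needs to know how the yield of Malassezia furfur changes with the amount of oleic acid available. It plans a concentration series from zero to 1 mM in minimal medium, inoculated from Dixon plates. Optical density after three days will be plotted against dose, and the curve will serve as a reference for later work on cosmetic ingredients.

While lipid limits growth, the gain in density is roughly Y × (c + r + d), where Y is yield in the chosen detergent, c is added acid, r is residual lipid and d is lipid supplied by detergent. Measuring the effect of c therefore requires three things.

First, Y must exceed zero. In Brij-58 it is effectively zero for starved M. furfur and M. pachydermatis, even at 1 mM oleic or palmitic acid, although Saccharomyces synthase mutants thrive. Choose 1% Tergitol NP-40 (not Nonidet), in which both acids work efficiently.

Second, d must vanish. Tergitol alone feeds nothing, whereas Tween does.

Third, r must be minimal, since it may account for past weak growth in Brij. Shake water-suspended cells at 5 million per ml in unsupplemented minimal medium for three days at 33°C.

Then dissolve 10 mM oleic acid in warm 10% Tergitol, filter, and dilute serially in 10% Tergitol. Dilute stocks and cells tenfold into medium, shake 150 µl cultures at 33°C for 72 hours, and plot blank-corrected OD600 gains.

Only single strains underpin this choice, so check both carriers beforehand, with and without palmitic acid.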